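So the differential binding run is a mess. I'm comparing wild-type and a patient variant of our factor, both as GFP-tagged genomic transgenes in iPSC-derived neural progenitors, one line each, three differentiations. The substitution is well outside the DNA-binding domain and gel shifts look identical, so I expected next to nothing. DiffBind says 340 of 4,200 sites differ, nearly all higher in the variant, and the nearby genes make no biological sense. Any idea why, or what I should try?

My best bet is a difference between the two lines, most likely higher expression of the variant transgene. With one line each, three differentiations can't separate that from the substitution. Compare nuclear protein by western, and check whether the gains are mostly weak sites.

Next, plot the 340 along the chromosomes alongside input coverage. Clusters suggest copy number, either the transgene interval or an iPSC gain such as 20q11.21, 12p or 17q. Mask those regions and rerun with each line's own input.

If they're scattered and protein levels match, compare fractions of reads in peaks and progenitor markers. Try normalising on reads in peaks if IP efficiency differs.

Before crediting the variant, reproduce the gains in two or three expression-matched clones per genotype, or in isogenic knock-ins.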